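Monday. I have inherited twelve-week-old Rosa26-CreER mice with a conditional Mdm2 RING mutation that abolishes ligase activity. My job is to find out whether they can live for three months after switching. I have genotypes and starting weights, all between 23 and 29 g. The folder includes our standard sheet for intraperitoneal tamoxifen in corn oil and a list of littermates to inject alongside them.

This allele will leave p53 primed, so following that sheet could severely injure the mutants' intestines. The littermates would stay well, and I would wrongly blame genotype alone. I will get subcutaneous dosing approved and give 3 mg, then 2 mg on each of three further days. That route can be tolerated with similar recombination, but I must confirm switching by PCR and p53 staining before trusting survival, and repeat the PCR at three months. The evidence is sparse, so a few mice go first, with daily weights and gut histology.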